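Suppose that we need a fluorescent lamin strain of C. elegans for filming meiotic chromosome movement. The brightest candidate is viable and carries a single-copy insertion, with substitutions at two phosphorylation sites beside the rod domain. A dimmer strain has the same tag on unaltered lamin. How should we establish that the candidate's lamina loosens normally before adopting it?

The task is to certify something that retains only part of its regulation. Any test that demands little of that regulation will be too generous. In vascular muscle, for instance, a signal's maximal effect on calcium survives a marked fall in phosphorylation, probably because it requires only a small pool of kinase.

Here viability and detergent extraction are the generous tests. The surviving sites may allow detergent to remove lamin, so we could adopt a defective strain as our normal reference.

Two-site mutants can pass extraction although their lamin scarcely redistributes at meiotic entry. Base acceptance on unextracted gonads as well. Measure background-corrected rim-to-interior ratios in single equatorial planes, exposing so that even the dimmer strain's interior exceeds background. Within each gonad, divide the transition-zone average by the mitotic average, and reject the candidate if its value lies clearly nearer 1 than the reference strain's.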